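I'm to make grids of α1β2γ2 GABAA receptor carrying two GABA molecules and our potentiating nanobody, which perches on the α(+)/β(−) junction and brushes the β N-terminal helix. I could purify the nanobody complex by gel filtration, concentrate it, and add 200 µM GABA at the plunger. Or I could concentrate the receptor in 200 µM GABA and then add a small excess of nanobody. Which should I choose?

The first route gives a cleaner background, and the second saves a column. But they also differ in whether the sites are still vacant when a conformation-shifting protein takes hold. A site that normally folds over its ligand can perhaps be folded over prematurely, and then the ligand has to wait for it to open, however favourable binding would be.

Gel filtration would hand me receptors that have all been held by nanobody without GABA. The brushed helix belongs to a β subunit whose other face provides loop C to a GABA site, and the touch apparently leans the whole subunit into its closed position. The second β is left alone. So the tidier route would probably give me one filled site and one shut, vacant site, and I'd have spent the microscope time on the wrong complex.

The case for this is slim, but avoiding it costs me only some free nanobody in the ice. Distance from the pocket doesn't make a potentiator safe to add first, so I'll take the second route. GABA goes in at 200 µM and stays there, including in the nanobody stock, and I'll write down both incubation times. I'll reconstruct without symmetry and use the untouched subunit's GABA to set the contour. Before calling the complex doubly occupied, I want to see ligand at that same level in the brushed subunit's pocket.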